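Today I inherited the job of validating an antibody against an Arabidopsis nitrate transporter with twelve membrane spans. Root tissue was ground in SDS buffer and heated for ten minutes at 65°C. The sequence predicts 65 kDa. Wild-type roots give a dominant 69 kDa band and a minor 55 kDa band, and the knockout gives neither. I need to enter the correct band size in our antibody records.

The knockout establishes specificity, but aggregates would vanish there too. With twelve helices, intact monomer could run at 55 kDa even if glycosylated. SDS extraction at 65°C could have pushed most of it into one aggregate band about a quarter higher, mimicking a glycoform. I can't assume that spacing holds in plants, so I'll test it.

I'll extract root membranes overnight in 1% dodecyl maltoside at 4°C, clear them, and denature overnight in reducing SDS buffer on the bench. If this lane favors 55 kDa while a heated neighbor favors 69, I'll record 55 as the probable monomer.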